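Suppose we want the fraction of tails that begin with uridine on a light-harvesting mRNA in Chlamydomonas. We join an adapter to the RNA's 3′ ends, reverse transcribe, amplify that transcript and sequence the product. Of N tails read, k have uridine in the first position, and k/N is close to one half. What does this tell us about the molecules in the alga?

Let p be the true fraction and w the relative recovery of uridine-first tails. Ignoring miscalls, k/N approaches f = wp/(wp + 1 − p). Thus f = 1/2 fits both p = 1/2 with w = 1 and p = 1/11 with w = 10. Reanalysis cannot separate these cases.

Unequal recovery is only one possible reason amplicons overstate initial uridine, but it shows why the preparation must change. Obtain a few dozen junction reads by ribodepleted RNA-seq of the same culture, and recalculate k/N at the first and neighboring positions. Interpret the enrichment only if its size and location agree. Otherwise, report it as possibly technical.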